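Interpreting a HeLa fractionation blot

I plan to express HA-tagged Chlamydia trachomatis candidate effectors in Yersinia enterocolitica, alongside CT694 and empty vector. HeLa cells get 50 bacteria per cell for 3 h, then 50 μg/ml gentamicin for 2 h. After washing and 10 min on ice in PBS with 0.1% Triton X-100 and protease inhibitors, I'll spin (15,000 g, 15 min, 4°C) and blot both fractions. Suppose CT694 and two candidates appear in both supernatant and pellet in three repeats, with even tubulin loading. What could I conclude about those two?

Let's follow a tagged protein from the moment it is made. For three hours it sits in a bacterium that may dock on a HeLa cell, and if the type III machinery recognises it, some is injected. Gentamicin then kills the extracellular bacteria, largely leaving their envelopes in place, and washing removes protein shed into the medium. When we add Triton, the HeLa membrane opens and soluble injected protein escapes with tubulin. Protein still inside attached or internalised bacteria spins down with the nuclei, so we expect a real substrate in both fractions.

Could our protein reach the supernatant without being injected? It would have to escape a bacterium whose outer membrane resists nonionic detergents, during just ten minutes on ice in 0.1% Triton, with no EDTA, lysozyme or sonication. Gentamicin may leave a few cells leaky, but much of what they lose beforehand is washed away. That could explain a trace beside an overwhelming pellet band, whereas a substantial soluble share would need far more lysis than we expect here. Tubulin says nothing about this, so for faint bands we would reprobe for a bacterial cytoplasmic protein such as SycO.

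We should also ask whether the protein survives the two-hour wait. An unstable effector could be degraded after delivery stops, but that would hide a positive, and our two are still there.

We can therefore conclude that both candidates are very likely delivered into HeLa cells by Yersinia, as CT694 is, making them good candidate type III effectors. Their pellet signal is expected from protein remaining in bacteria and does not establish membrane or nuclear targeting. A translocation-deficient strain would formally confirm the route, and showing that Chlamydia itself delivers them requires looking during a chlamydial infection.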